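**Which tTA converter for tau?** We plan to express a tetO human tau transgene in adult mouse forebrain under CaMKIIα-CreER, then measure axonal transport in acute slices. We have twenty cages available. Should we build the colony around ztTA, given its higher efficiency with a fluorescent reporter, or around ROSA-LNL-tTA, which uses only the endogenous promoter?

**Best answer.** That efficiency belongs to a whole genetic relay, and you are replacing part of it. Because every stage has to work, changing partners can take the output all the way to zero. With tau in place of the reporter, you could be expecting somewhat more protein from ztTA and fill twenty cages with mice that make none.

This happens with tetO-APP. Under neuronal CreER drivers, ztTA produces no detectable cortical transgene, yet ROSA-LNL-tTA gives two to three times endogenous APP. The evidence is narrow and the failure unexplained, so for tau it's only a suspicion, and the ranking could differ.

I'd start with ROSA-LNL-tTA, but keep the colony small. Induce about four triples at eight weeks, and blot cortex two weeks later with a human-specific tau antibody. Include a known positive lysate, untreated triples, and nontransgenic, responder-only and converter-plus-responder controls. If there's no induced band, check stop excision and tTA transcripts, or try the other converter.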